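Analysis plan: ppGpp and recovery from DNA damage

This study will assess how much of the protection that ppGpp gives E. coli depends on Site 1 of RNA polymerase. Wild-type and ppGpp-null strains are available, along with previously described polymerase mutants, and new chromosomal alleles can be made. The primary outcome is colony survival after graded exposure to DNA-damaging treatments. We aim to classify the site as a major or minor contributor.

No weak phenotype will be interpreted until loss of binding is verified. The established allele (β′ R362A R417A K615A, ωΔ2–5) derives from low-resolution structures and preserves most guanine contacts, so it can make a major contribution appear minor.

1. We will classify contacts in the best elongation complex structure as base, sugar or phosphate, and record which ones each allele spares.

2. Our primary mutant will be β′ K615A I619A D622A Q623A with ω intact, eliminating guanine packing, pairing-edge recognition and one backbone contact.

3. Purified elongation complexes will be titrated against 0.1 µM radiolabeled ppGpp and spotted onto nitrocellulose. We will fit fraction bound = Bmax × C/(Kd + C), with C denoting complex concentration and Bmax the saturating fraction. Wild-type Kd should be around 17 µM, and pocket-mutant binding should be too weak to fit. Affinities will be approximate because precipitation can occur above 12.5 µM. The established allele will be included because its residual binding is unproven.

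4. We will compare wild-type, pocket-mutant and ppGpp-null survival across doses. Near-null sensitivity, the expected outcome, will indicate a major contribution. A small gap at low ultraviolet doses may reflect additional targets. Fold differences will come from colony counts only.

5. Because the mutant polymerase runs slightly faster and pauses less, we will test it in the null background at doses leaving measurable survival. Attribution to ppGpp requires no added sensitivity.

6. Single-round transcription must show that ppGpp no longer enhances pausing.

7. Growth without amino acids and starvation-induced rRNA repression should persist. A Site 2 control (β′ N680A K681A) should have impaired starvation responses but normal damage survival.

8. Lesion removal will be measured within 40 minutes of ultraviolet exposure, since mutants largely catch up by one hour.

These expectations cover ultraviolet light, nitrofurazone, 4-nitroquinoline 1-oxide and phleomycin. Other agents, including mitomycin C, will be treated as exploratory.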